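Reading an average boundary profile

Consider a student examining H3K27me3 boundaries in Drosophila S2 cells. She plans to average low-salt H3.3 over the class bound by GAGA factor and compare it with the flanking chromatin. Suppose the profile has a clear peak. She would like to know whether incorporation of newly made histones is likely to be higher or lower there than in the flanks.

She should expect it to be higher. Reading H3.3 this way fails at dCTCF-bound boundaries and several other classes in S2 cells, where the average low-salt peak coincides with a dip in metabolic labeling. Her boundaries, however, belong to the GAGA factor class. At those sites, H3.3 and labeling rise together, making the peak a reasonable guide to direction. She can go ahead with her average, report the H3.3 enrichment, and take it to indicate raised new-histone labeling for this class.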